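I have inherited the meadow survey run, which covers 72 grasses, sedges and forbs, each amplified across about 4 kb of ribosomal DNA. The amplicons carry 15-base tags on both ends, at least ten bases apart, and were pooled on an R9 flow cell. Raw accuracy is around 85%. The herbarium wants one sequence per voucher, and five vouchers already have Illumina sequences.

My biggest decision is how closely a tag must match. Ten bases of spacing makes four edits look safe, but these reads can exceed four errors per tag, indels erode the spacing, and a permissive search can hit flanking DNA. I could end up polishing a sedge with grass reads. I can't count on the majority winning, since average consensus error can climb about tenfold.

I'll demand both tags at two edits, with primer tolerance set separately, and count reads after quality and length filtering. I want 100 or more per voucher. Anything under 30 gets a try at three edits, then goes back on the sequencer if still short. Before building and polishing, I'll cluster each voucher's reads to look for other plants from the pool.

Those cutoffs have narrow support, so I'll use the Illumina vouchers to compare matching settings. I'll also repeatedly subsample the well-covered ones at several depths. If their error is still dropping at 100 reads, I'll ask for more sequencing.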